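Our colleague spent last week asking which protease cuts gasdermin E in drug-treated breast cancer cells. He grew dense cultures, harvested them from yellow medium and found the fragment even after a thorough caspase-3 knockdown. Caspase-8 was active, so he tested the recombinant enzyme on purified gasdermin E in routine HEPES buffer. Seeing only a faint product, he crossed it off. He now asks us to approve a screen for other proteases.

The yellow medium is the clue, because phenol red turns yellow in acid. His cells may have acidified internally, while his digest tested only near-neutral conditions. Caspase-8 is weak on gasdermin E in routine buffer but distinctly better at pH 6.5. It cuts at Asp270, just as caspase-3 does, and appears to bypass that enzyme in acidified cells, which could explain the persistent fragment. This behaviour is not yet well established, so he should test it before screening.

He should incubate 2 µM substrate with and without 100 nM caspase-8 in MES and HEPES buffer at pH 7.4, 7.0 and 6.5. Samples from 0, 30 and 120 minutes will let him compare the fraction cleaved. At 6.5, a caspase inhibitor and the D270A mutation should each eliminate the product.

Medium colour does not give cytosolic pH, so he must measure that during treatment and match his buffer to it. He should also knock down caspase-8 separately. The screen becomes worthwhile if caspase-8 still looks inadequate at the pH his cells reach.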